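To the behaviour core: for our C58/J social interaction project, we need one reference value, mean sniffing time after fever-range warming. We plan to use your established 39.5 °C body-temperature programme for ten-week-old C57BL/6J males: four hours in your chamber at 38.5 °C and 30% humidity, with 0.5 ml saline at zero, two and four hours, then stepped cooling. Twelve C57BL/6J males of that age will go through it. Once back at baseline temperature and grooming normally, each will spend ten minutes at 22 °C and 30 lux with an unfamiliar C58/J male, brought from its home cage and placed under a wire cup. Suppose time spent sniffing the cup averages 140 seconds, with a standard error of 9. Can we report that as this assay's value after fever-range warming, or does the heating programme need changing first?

The mention of C58/J makes me ask first whether a programme established in one strain is being transferred to another, since the same chamber setting need not give the same body temperature. But the animals being heated are ten-week-old C57BL/6J males, exactly those for which it was established. The C58/J male comes from his home cage and never enters the chamber, so his heat tolerance is irrelevant.

Next I wonder about dehydration or lingering exhaustion. Four hours at 38.5 °C is demanding, but the programme includes saline and stepped cooling, and testing waits for baseline temperature and normal grooming. Some subtler aftereffect could remain, but that would be part of behaviour after warming, which is what is being measured. The test conditions of 22 °C and 30 lux give me no reason to expect further heat stress or suppression by bright light.

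Compared with an untreated mouse, these animals have also had injections, handling and hours in a chamber. If the claim were that warming changes sociability, I would need a sham group to separate those influences. Similarly, a claim of social preference would need an empty cup for comparison. The request, however, is for one descriptive value under a defined procedure, and the handling, the cup and the C58/J partner are all part of that definition.

That leaves precision. With twelve mice, a standard error of 9 seconds gives a 95% confidence interval of about 120 to 160 seconds. A mean of 140 out of 600 seconds is well clear of both floor and ceiling, so it is a usable reference.

I am confident that the heating programme needs no change. I would report 140 seconds, with a standard error of 9 and n of 12, as the mean cup-sniffing time of C57BL/6J males towards an unfamiliar C58/J male after recovery from this fever-range warming programme.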